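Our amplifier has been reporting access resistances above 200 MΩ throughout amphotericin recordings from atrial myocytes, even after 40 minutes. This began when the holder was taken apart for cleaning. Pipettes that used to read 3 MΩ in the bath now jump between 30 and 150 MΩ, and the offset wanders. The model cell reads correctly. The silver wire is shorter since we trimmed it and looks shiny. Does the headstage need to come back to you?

Almost certainly not. A correct model cell reading indicates that the headstage is working, and your symptoms point to poor contact between the silver wire and the pipette solution. A shiny wire has lost its chloride coating, and the shortened wire may barely reach the fluid. That would explain the wandering offset and add to your apparent access resistance.

Please work through these in order:

- Check that the wire dips at least several millimetres into the solution. Filling one pipette higher is a quick test, and if the reading settles, length is the problem. Fit a longer wire for routine use, since overfilling wets the holder and adds noise.
- Rechloride the wire in either case. Clean it with fine abrasive paper and ethanol, soak the lower part in household bleach for 15–30 minutes until it is evenly dark grey, and rinse well. Leave the end that contacts the pin bare.
- Reassemble the holder with the wire pressed firmly against the pin, the seals correctly seated and all parts dry. Readings that jump when you gently tap the holder suggest a loose contact here.
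- Check that the bath electrode is chlorided, submerged and firmly connected, and that any agar bridge is free of bubbles. The model cell bypasses the bath electrode and the holder, so it tests neither.

Before using cells, put a fresh pipette of plain internal in the bath. It should read a steady 3 MΩ or so, with no more than a millivolt or two of drift over ten minutes. Amphotericin should then typically bring access below 20–30 MΩ within 10–30 minutes. If the bath reading is right but access stays high, make fresh amphotericin and protect it from light.

Should the bath reading still jump, swap in a known good holder, then a different bath electrode. Contact us about a return only if it persists with both, or if the model cell reading jumps when you gently move the connector.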